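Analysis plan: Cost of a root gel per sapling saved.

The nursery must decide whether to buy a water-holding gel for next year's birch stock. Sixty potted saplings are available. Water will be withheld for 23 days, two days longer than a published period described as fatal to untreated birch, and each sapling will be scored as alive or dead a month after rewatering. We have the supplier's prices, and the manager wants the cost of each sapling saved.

A published fatal drought may rest on one plant, and a slightly longer one could leave half of untreated saplings alive. We will therefore randomize thirty to gel and thirty to concurrent control, enough to distinguish about 90% survival from 50%. Cost per sapling saved will be the gel cost per sapling divided by the difference between the groups' survival proportions. Crediting every treated survivor to the gel could make a useless product look economical. If the difference's 95% confidence interval includes zero, we will report that no saving has been established.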